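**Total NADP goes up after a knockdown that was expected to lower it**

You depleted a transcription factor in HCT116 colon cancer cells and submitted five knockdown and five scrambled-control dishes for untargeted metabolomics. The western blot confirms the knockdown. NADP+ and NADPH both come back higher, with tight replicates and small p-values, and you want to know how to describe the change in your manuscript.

**Possible cause:** The rise may be an artifact. Standard processing degrades these cofactors, and knockdown extracts can lose less than controls, making a fall look like a reproducible increase.

**Remedy:** See whether nicotinamide riboside and pentose phosphate metabolites contradict the rise. Even if they don't, seed new dishes. Quench with chilled 40:40:20 acetonitrile:methanol:water plus 0.1 M formic acid, neutralize with ammonium bicarbonate three minutes later, and measure both forms that day by targeted LC-MS against fresh standards. Once spike recovery matches between groups, publish this protein-normalized total and mention any discrepancy.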